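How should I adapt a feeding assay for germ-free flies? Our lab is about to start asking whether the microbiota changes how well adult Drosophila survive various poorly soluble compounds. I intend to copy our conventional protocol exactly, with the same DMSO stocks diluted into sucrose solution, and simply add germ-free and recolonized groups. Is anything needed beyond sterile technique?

Yes, the DMSO level needs settling before you dose anything. In young Oregon-R adults fed 10% sucrose for up to four days, 2.5% DMSO causes significant mortality in germ-free flies, although conventional flies tolerate it. Those deaths make a compound look more toxic without microbes, inviting the conclusion that bacteria detoxify it. Controls run alongside the doses can expose this, but only after every dose has been affected.

The missing microbes may be responsible, though embryo sterilization or different rearing could also leave the flies frail. Other strains, solid food and intermediate concentrations remain unsettled, so start with these steps in those cases too.

1. Design around 0.25% DMSO in every group, conventional flies included. Make a 400× stock for each dose and add 250 µL per 100 mL of food.

2. Run a pilot without test compound. Give conventional, germ-free and recolonized flies 0%, 0.25% and your usual DMSO level, with three vials each. That makes 27 vials. Use your own strain and diet for the full planned duration.

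3. Look at the solvent-free vials first. If a group survives poorly there, fix its rearing or feeding before continuing.

4. Compare each DMSO level with 0% within each group. Don't assume that 0.25% will pass, or that recolonized flies will behave like conventional ones.

5. Choose one level for the whole experiment, set by the most sensitive group. If 0.25% reduces survival anywhere, go lower and check again.

6. In the main experiment, give every microbial condition both a vehicle-only and a solvent-free control.

Finally, measure each compound's effect against the vehicle control from the same microbial condition, and compare those effects to judge whether the microbiota matters.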